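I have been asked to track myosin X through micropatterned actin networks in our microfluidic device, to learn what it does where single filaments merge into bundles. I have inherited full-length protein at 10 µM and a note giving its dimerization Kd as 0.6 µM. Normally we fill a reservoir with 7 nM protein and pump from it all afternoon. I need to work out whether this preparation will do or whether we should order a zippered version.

Tracks in these movies arise when two paired chains step along actin and carry their fluorescent tags across successive frames. I therefore need active dimers in the channel at the moment I record.

For total chain concentration C, equilibrium monomer is M = (Kd/4)(√(1 + 8C/Kd) − 1), and the paired fraction is f = 1 − M/C. That gives 84% in my tube and 2% in the reservoir. But getting from one to the other takes time: f(t) ≈ 0.02 + 0.82exp(−k_off·t). I cannot obtain k_off from Kd, and borrowing a typical on-rate would only give me a guess. Autoinhibition need not stop me, since a minority of active molecules is enough. Freshly diluted native myosin X can walk without cargo, so what I should change is our delivery.

1. I will confirm that the tag is strictly monomeric and sits away from the tail.
2. I will keep the stock at 10 µM.
3. Most importantly, I will have the network assembled and in focus, then dilute to 7 nM and inject immediately at the inlet, bypassing the reservoir. Every channel gets its own dilution.
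4. I will film for a few minutes at 5–10 frames per second, at 30 °C with 50 mM KCl and 1 mM ATP, expecting runs of roughly three seconds. For individual steps I will use about 2 µM ATP.
5. I will count runs per actin length per minute in unbleached fields against time since dilution to find my window. A sample left diluted beforehand will be my comparison, and fewer runs in it would support carryover.

That check matters because slow dissociation is unproven, and this will fail if the pairs separate before they reach the channel. Only if native protein fails will I order a fusion, retaining the whole antiparallel coiled-coil and putting about twenty flexible residues before the zipper. Its speed and steps would need validating against full-length protein on both track types in ordinary chambers.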